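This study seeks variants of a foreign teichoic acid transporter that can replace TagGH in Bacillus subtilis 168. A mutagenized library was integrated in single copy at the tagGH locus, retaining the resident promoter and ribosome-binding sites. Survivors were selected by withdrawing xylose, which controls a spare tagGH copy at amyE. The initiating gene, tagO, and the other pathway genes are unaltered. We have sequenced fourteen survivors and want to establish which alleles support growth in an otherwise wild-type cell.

The usual first move is to rebuild each allele in a fresh host and accept reproducible rescue, and that is appropriate here. It would overstate success if selection had run the initiating enzyme from an inducible promoter. Weak transporters can survive in such a host and fail under native control, even when the host's output with its normal transporter looks almost wild type. In this design, xylose controls only the spare transporter. TagO was natively expressed and each variant was at normal dosage, so no second background is needed.

We will proceed as follows.

1. We will assay wall teichoic acid in each survivor and discard any that make none, since shutting down pathway entry can relieve the lethal block.
2. We will transform each remaining allele into the unselected parent with xylose present, avoiding selection for suppressors. We will confirm the sequence in three independent transformants.
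3. We will wash the cultures and plate serial dilutions with and without xylose. Native TagGH and the unmutated foreign transporter, each at the same locus, will be the positive and negative controls.
4. We will calculate plating efficiency as colony-forming units per milliliter without xylose divided by the value with xylose. Rescue will require an efficiency comparable to the positive control in all three transformants. Rare colonies at the negative control's frequency will not count.
5. We will delete the amyE copy from rescued strains and confirm continued growth, excluding support from leaky expression.
6. We will measure polymer per cell mass, colony diameter and cell shape in the resulting strains alongside strain 168.

Alleles that sustain growth and polymer synthesis after the deletion will be reported as replacements at native pathway expression. Those with reduced yield or abnormal morphology will be described as partially functional.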